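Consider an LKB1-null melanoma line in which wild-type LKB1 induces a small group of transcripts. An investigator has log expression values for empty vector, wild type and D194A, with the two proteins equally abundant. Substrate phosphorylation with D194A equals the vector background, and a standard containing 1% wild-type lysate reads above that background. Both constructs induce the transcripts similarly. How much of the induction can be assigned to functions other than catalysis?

Write log expression as y = b + s + f(a). Here b is the baseline, s is the contribution of the protein's presence, and f(a) is the response to relative kinase activity a, with f(0) = 0.

Empty vector gives b, and wild type gives b + s + f(1). For a structurally intact mutant, it follows that

R = (mutant − vector)/(wild type − vector) = [s + f(a)]/[s + f(1)].

Thus R represents the noncatalytic share provided that f(a) is negligible. This condition can fail when a mutant leaks and the response saturates early. K78I, with a reportedly near 0.1, can give almost full rescue of transcription and restore anti-PD-1 sensitivity while leaving tumor growth unchecked. With that allele, R could approach one even if s were zero.

Here the mutant is the inactive D194A, and a sensitive assay confirms its inactivity in these very cells. We can therefore take a = 0, giving R = s/[s + f(1)].

The investigator should compute R for each transcript and interpret it in the ordinary way. Values near one support induction that is essentially kinase-independent.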